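Polyethylenimine carries gene editors into cultured cells, and it is toxic. I read that the edited fraction can fall after the third day even when the edit is permanent and harmless. The edited cells probably took up the most reagent, and their less exposed neighbours outgrow them.

My other reading concerned T cells carrying an HIV reporter. Cells expressing viral genes probably fall behind as the culture divides, while those with silent copies persist. A drug that both blocks integration and silences the virus can therefore look ineffective in a late sample.

Each culture seems to drift towards its least encumbered members.

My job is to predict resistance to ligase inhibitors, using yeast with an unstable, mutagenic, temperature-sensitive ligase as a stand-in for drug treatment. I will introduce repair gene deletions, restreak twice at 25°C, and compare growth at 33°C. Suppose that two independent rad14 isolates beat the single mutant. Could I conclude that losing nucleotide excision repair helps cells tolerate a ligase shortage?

I too would be propagating disadvantaged cells before assessing them, giving any that escape time to take over. Ligase shortage is my counterpart to the toxic reagent or viral expression, with the added trouble that it generates mutations. My isolates could regain ligase, probably through suppressors, and I would nominate a resistance pathway from cells no longer short of the enzyme. Both isolates face that pressure, so their agreement cannot settle it.

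I will measure the protein before interpreting the growth. I'll hold the wild type, the single mutant and both scored isolates at 35°C for three hours, then immunoblot with a loading control. If ligase is back, I can report only a rescue associated with restored protein. If it stays low, I'll propose the pathway provided that deleting RAD2 agrees, rescue follows the deletion through a backcross, and adding RAD14 back reverses it.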